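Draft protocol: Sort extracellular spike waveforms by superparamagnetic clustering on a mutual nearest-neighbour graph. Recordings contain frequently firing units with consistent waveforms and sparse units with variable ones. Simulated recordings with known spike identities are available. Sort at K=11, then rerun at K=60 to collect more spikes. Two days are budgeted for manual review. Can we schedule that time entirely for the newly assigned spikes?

Comments: Reviewing only additions presumes that everything else stays put. After a global parameter changes, it may not. Well-isolated units also acquire edges at K=60, so their contamination could pass unseen. In protein clustering, earlier members can carry most of the added errors, probably from softened group boundaries, while additions are mainly sound. For spikes, this remains a possibility to test.

1. On the simulations, count errors separately for spikes kept, gained and lost between the two settings.
2. If kept spikes suffer, sort at K=2, freeze the leaf clusters, and pass one central waveform from each, with unassigned spikes, through K=6, 20 and 60, freezing each time.
3. Confirm on the simulations that staging helps without fragmenting units.
4. Only then divide the review time, reserving some for the first clusters, since freezing retains their mistakes.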